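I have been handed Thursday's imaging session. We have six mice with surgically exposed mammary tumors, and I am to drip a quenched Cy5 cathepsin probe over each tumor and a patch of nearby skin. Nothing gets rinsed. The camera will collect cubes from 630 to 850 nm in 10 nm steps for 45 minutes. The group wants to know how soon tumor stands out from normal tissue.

The usual analysis uses one Cy5 spectrum, but that would credit most of the intact probe's glow to cathepsins and make my skin patches look active. Subtracting frame one won't rescue me, since later pooling would push the curve up and drainage would pull it down.

Intact probe may have its own spectral shape, so I need four references at identical settings. I'll get tissue and stage before dosing. I'll capture intact probe on skin the moment it lands and compare it with a tube of probe. Tumor won't do, because it can activate probe within a minute. My activated reference will come from tumor at its peak, probably near 30 minutes. Both probe spectra need their matching autofluorescence subtracted.

Afterward I'll unmix everything with that fixed library and nonnegative weights, sum the activated channel per region, subtract its pre-probe value, and divide by treated area.

Will I believe it? Only if the normalized spectra differ beyond replicates, skin stays low, and an inhibitor cuts the tumor signal. The accuracy gain is unproven, so I'll also fit without the intact component and see what changes.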